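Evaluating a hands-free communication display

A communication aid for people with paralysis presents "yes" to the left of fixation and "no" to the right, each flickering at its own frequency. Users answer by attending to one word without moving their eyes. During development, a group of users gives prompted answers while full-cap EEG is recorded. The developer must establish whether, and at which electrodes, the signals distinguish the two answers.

The scalp location where flicker evokes its largest response need not be where attention changes that response most. A word on the left drives mainly right-sided electrodes, but attending to it may alter left-sided ones. Ranking channels by overall strength can therefore discard the informative ones, even when both answers are pooled. This pattern has only modest support, and contralateral enhancement is also found, so both hemispheres must be examined.

For each user and word, average the complex Fourier coefficients across trials and square the magnitude. Map the attended minus unattended difference, then apply a cluster-based permutation test. Electrodes with paired t-values at p < .05 are joined to neighbours of like sign, and their values are summed. Users' whole maps are randomly sign-reversed at least 1,000 times, with the largest absolute sum retained each time. Clusters beyond the 95th percentile are significant, subject to correction for two words.

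Display the difference with both condition maps. For alpha-band flicker, confirm that the effect peaks narrowly at the tag, because spontaneous alpha also shifts with attention.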